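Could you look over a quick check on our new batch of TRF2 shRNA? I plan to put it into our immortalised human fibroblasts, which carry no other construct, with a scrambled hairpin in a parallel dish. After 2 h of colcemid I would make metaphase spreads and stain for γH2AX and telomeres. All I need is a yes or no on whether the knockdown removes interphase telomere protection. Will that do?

Yes, that will do. Early spreads mislead when depleted fibroblasts are given a TRF2 Ser62 mutant, which protects telomeres in interphase but allows metaphase foci by 2 h. That is why a new allele needs its interphase nuclei scored directly. You are introducing no allele, and depletion alone raises both interphase and 2 h counts in these fibroblasts, so the two give the same qualitative answer.

Treat both dishes with 100 ng/mL colcemid for 2 h and count γH2AX foci at telomeres. Take a clear excess over the scrambled control as your yes.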